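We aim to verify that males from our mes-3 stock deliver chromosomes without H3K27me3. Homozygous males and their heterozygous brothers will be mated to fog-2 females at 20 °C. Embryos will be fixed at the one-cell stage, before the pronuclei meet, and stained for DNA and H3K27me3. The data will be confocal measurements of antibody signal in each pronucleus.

Discounting these images for lack of sensitized mothers would be a mistake. Mothers that are mes-3/+; fem-2(ts) are reportedly needed for unmarked sperm to cause adult sterility. Our endpoint is the mark on newly delivered chromosomes, which the father's germline determines, so fog-2 females are suitable.

We will proceed with the planned cross, subtract background, and divide paternal by maternal pronuclear signal in each embryo. Ratios will be compared between paternal genotypes across independent staining sessions, with images scored blind. Our conclusion will concern sperm marking alone.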